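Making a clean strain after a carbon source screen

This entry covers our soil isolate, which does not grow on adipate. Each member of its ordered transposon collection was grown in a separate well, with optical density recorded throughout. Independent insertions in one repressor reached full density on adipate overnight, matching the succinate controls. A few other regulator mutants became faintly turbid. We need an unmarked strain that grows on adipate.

1. Select the leading repressor. Pooled enrichment can flatter a poor grower when its competitors cannot divide, concealing the need for a second deletion. These separate wells measured growth directly, and it was already strong.

2. Delete only that gene, in frame, to avoid disturbing its neighbors. The faint hits can wait, because there is no shortfall for them to correct.

3. Sequence the junction and compare replicated adipate curves with those of the parent and an insertion mutant, because clean deletions sometimes behave differently from insertions.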